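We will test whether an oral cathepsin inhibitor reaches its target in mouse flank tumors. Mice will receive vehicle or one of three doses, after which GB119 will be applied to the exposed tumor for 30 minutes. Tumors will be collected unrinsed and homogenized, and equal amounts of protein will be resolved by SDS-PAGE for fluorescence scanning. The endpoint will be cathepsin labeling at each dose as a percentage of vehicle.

Fluorescence will be read after electrophoresis, which separates labeled cathepsins from free probe. Any intact GB119 carried over on the unrinsed tumors will therefore be absent from the bands being measured.

Direct imaging of those same tumors would call for more care. Intact and activated probe would overlap there, and activation on tumor shifts the emission, although only a single descriptive example attests to it. That setting would justify recording both references and testing whether unmixing them changes the answer. Here the gel has already done the separation.

Gels will be scanned at fixed Cy5 settings with no saturated bands. We will integrate the cathepsin bands, exclude the dye front, subtract local lane background and normalize to a total protein stain. Each value will be divided by the mean of the vehicle lanes on the same gel and multiplied by 100. A lysate without probe will reveal any background bands, and each mouse will count as one replicate.

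The dose comparison will proceed by standard densitometry in a single Cy5 channel.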